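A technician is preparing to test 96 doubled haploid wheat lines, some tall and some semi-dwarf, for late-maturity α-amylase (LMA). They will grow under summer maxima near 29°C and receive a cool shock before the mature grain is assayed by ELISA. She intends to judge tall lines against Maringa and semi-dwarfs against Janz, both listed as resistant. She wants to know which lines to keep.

**1. What could go wrong with matching the controls by height?**

Maringa owes its resistance to an altered LMA-1 allele on chromosome 7B. Like Halberd and Chinese Spring, it earned its reputation without a shock, and it can turn positive when shocked in summer. The tall group would then get an inflated cutoff, and susceptible tall lines would pass. Although warmth by itself suppresses LMA in gibberellin-insensitive semi-dwarfs, warm growth followed by cold can strengthen induction.

**2. How should she set the pass mark?**

The decisive change is to use negatives known to stay low after shock.

- She chooses at least two, such as Hartog and Janz, from phenotype records or a pilot. Markers and transcript levels cannot identify them.
- She grows replicated shocked and unshocked sets of these, of Maringa, and of susceptible tall and semi-dwarf controls.
- She shocks controls and entries identically, from about 28 days after anthesis, and notes the actual fall in temperature.
- She confirms that the negatives barely move and that shocked susceptible controls read clearly higher. If either check fails, she repeats the run.
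- Using only the verified, shocked negatives, she calculates cutoff = mean(log OD) + 3 × SD(log OD), where OD is optical density and SD is standard deviation. This convention needs local validation, and each run needs its own value.

Maringa stays outside the calculation. Its unshocked plants show the assay baseline, and its shocked plants show how severe the induction was.

**3. How final are the results?**

Tall lines that just fail deserve another test, since semi-dwarf negatives can be a strict standard. Summer shocks can also change rankings, so lines failing only in summer should be grown unshocked at 22–23°C by day and 15°C by night before rejection. Findings vary among laboratories, and she should compare her two Maringa sets to see whether the rise occurs in her glasshouse.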